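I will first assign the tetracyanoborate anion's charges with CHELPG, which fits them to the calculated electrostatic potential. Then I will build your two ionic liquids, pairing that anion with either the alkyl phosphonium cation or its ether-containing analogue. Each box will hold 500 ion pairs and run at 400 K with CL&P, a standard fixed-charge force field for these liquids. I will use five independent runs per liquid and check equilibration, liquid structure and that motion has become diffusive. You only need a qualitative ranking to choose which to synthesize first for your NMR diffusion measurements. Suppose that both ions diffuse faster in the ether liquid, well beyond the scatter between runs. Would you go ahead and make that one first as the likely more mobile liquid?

Fixed-charge force fields such as CL&P leave out electronic polarization, so they tend to make ions cling too tightly and diffuse too slowly, often severalfold. That would matter if you needed absolute coefficients. Your liquids share an anion and have closely related cations, however, so much of the error should act in the same direction and leave their order intact.

The part that may not cancel is the ether group. Its oxygen changes the chain's torsional preferences and can interact with hydrogens near the phosphonium center. If fixed charges exaggerate those contacts between neighboring ions, they add friction and make the ether liquid look too slow. In your scenario it comes out faster despite that possibility. The result also makes chemical sense, because ether chains are more flexible, can curl back to screen the cation's charge, and weaken the segregation into polar and oily regions. Ether substitution commonly lowers the viscosity of phosphonium liquids.

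The anion's charges deserve a moment, since CHELPG determines buried atoms such as the central boron poorly. But they are poorly determined precisely because they have little independent effect on the potential outside the ion, which is what its neighbors feel. The same charges also appear in both boxes, making a reversal from this source unlikely.

Finally, your NMR measurements will probably be made below 400 K. The ranking could cross on cooling if the ether liquid had a sufficiently higher activation energy for diffusion. More flexible chains generally lower that barrier, so the gap is more likely to persist or widen. With 500 ion pairs, five independent runs and confirmed diffusive motion, you would also have good reason to trust the gap itself.

Yes, I would make the ether liquid first. I am reasonably confident that it will prove the more mobile of the two, and faster diffusion of both ions is ample evidence for choosing the order of synthesis. Go ahead as planned.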